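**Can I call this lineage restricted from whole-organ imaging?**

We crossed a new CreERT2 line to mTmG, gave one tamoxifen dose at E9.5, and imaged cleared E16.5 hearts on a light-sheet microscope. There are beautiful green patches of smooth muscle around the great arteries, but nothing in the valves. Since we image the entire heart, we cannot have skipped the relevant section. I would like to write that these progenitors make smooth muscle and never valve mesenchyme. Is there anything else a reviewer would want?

**Best answer**

I would want the same trace with a second reporter. Whole-organ imaging only finds cells whose ancestors recombined. After a brief pulse, two reporters can differ more than tenfold in how often that happens, even when both sit at Rosa26. Each switched cell still shines at full strength, so your smooth muscle can look superb while a real valve contribution goes unmarked.

Try R26R-EYFP. It is dimmer than mTmG, but recombines much more readily with Wnt2-CreERT2. The evidence is narrow and the mechanism unsettled, so test the ranking with your driver:

1. Cross driver heterozygotes to EYFP/mTmG mice. Driver-positive littermates inherit one reporter or the other and share a tamoxifen exposure. This is the essential comparison.
2. Dissociate some hearts and measure switched cells as a fraction of live cells by flow cytometry. Divide the EYFP fraction by the mTmG GFP fraction within each of several litters, since the ratio varies widely.
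3. If possible, breed embryos with the driver and both reporters to confirm the difference. Separating GFP from YFP takes spectral cytometry or dedicated filters.
4. Stain other hearts with anti-GFP to amplify EYFP. Use single-reporter hearts because the antibody binds both proteins. Search thick confocal sections of the valves for small clusters.
5. For each reporter, divide labeled cells bearing a valve mesenchyme marker by all labeled cells, and compare those shares.
6. Confirm any new fate with independent markers, check where the driver is expressed at induction, and examine tamoxifen-free embryos for leak.

Do not use the flow ratio to scale up your existing counts, because the apparent mix of fates can change too. For now, write that valve labeling was not detected, but that limited recombination leaves a contribution possible. If EYFP does mark valve cells, their fraction of the valve is a lower bound on the contribution.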